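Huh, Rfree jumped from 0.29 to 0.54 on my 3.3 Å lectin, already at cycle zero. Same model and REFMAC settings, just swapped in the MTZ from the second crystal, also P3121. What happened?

The second crystal is almost certainly indexed the other way. P3121 allows two equally valid indexing choices, related by (-h, -k, l), and the wrong one for your model gives near-random R factors.

1. Run the new data through POINTLESS with the first MTZ as reference, or apply that operator in REINDEX.
2. Copy over the first crystal's free flags after reindexing, extending them if needed, so Rfree stays unbiased.
3. Run rigid-body refinement, then your usual protocol. Rfree should drop into the low 0.30s or better.

If neither indexing works, check the MTZ's column selections and space group, then compare cells. A difference above about 1% suggests non-isomorphism, so rerun molecular replacement with your refined model.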